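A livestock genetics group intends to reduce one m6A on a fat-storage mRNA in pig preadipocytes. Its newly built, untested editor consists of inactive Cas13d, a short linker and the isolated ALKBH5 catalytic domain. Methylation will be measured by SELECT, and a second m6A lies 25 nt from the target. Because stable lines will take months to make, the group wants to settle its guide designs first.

**Why is it risky to order only guides that leave the adenosine unpaired?**

Although ALKBH5 prefers single-stranded RNA, its isolated domain on short-linker Cas13a can lower methylation with covering guides where flanking guides fail. This is known in human embryonic stem cells, and the cause is unsettled. A different Cas13 may change the reach, so the pig experiment could go either way.

**What should the group compare?**

It should test two guides overlapping the adenosine and one 3–10 nt away on each side, in pooled cells. The controls are uninduced cells if expression is inducible, a non-targeting guide, and the chosen guide with the inactive H204A fusion. SELECT product is normalised to target abundance, and more product means less methylation.

**How should the results decide the design?**

A change that H204A reproduces does not count as demethylation. If flanking guides work, the group should also assay the neighbouring m6A. It should then build its lines with whichever guide gives the strongest catalysis-dependent loss at the target.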